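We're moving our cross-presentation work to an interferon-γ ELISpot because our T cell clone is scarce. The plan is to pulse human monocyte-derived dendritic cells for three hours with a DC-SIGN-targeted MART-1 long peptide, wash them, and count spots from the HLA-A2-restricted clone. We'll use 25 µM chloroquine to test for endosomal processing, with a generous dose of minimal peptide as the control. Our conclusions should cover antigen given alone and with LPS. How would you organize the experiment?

Reserve some dendritic cells for flow cytometry, because spot counts cannot tell you whether HLA-A2 has changed. Chloroquine can lower surface HLA-A2 on these cells while minimal peptide still gives a normal response. The evidence is slim, but it concerns exactly your exposure.

1. Divide the cells into two arms, one receiving antigen alone and one receiving antigen together with 100 ng/ml LPS. Presentation of a DC-SIGN-targeted antigen can resist proteasome and cathepsin S inhibitors without LPS and become sensitive with it. The reason is unresolved, and your construct needs its own test.

2. In each arm, include vehicle, chloroquine, 0.25 µM epoxomicin and 5 µM cathepsin S inhibitor as separate treatments. Start them 30 minutes before the pulse and keep them present throughout. The last two spare HLA-A2 over three hours at these doses.

3. At the end of the pulse, stain a sample from every condition for HLA-A2 and viability. Compare each drug with vehicle from the same arm. This uses none of your clone.

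4. Wash the remaining cells and plate them with T cells for 16 hours. Keep your generous peptide wells, which still verify recognition. If cells allow, also measure CD107a/b after 45 minutes of coculture. That can show cathepsin S inhibition more strongly, although it can miss enhancement by LPS.

5. If HLA-A2 is down, first try a peptide titration. Choose a dose below the plateau that gives about as many spots as the antigen does with vehicle, and retest the drug there. Plentiful peptide might conceal a meaningful shortage, or the loss might be harmless.

Interpret each arm separately. Fewer spots with intact HLA-A2, viability and peptide responses support a processing effect. With reduced HLA-A2 but an intact low-dose response, lean toward processing and verify it another way. With both reduced, call the response drug-sensitive and leave the route unassigned by that drug.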